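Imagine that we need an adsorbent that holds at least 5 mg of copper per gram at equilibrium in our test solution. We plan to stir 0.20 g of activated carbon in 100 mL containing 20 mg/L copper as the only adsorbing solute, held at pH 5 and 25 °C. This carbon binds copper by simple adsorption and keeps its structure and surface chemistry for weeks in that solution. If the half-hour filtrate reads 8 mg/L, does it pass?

When would an early sample fool us? It can with an unstable framework such as ZIF-8, which can grab copper and then return some to solution. Experience varies between labs, so with that solid you would check for a rebound and wait for a steady level.

Our carbon, though, is stable, and it simply adsorbs one solute at fixed pH and temperature. Its uptake only climbs toward equilibrium. So we calculate as usual: (20 − 8) × 0.100/0.20 gives 6 mg/g. That is a valid lower bound, and the carbon passes.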